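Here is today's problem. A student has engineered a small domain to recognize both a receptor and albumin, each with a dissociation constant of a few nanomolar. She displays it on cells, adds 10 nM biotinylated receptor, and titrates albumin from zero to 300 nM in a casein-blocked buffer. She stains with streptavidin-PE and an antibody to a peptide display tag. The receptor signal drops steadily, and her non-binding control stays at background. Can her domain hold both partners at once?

What matters most is to compare her decline with the one predicted if the partners exclude each other. For that we need a baseline, so ask what the curve would do without competition.

When albumin reaches hundreds of micromolar, as it does in blood, this type of assay can give target binders extra signal that non-binders never show. You would then carry an unrelated receptor binder through the series to find the baseline. But look at her units. She stops at 300 nanomolar, about two thousand times below the level in blood. She can use the usual flat baseline and the controls she already has.

First, she subtracts the non-binder's fluorescence and divides by the display signal, so that differences in expression do not count as differences in binding.

Second, she divides each value by the one without albumin. That gives the fraction of binding remaining.

Third, she calculates the prediction. For mutually exclusive partners, occupancy is T/[T + Kt(1 + A/Ka)], where T and A are free receptor and albumin, and Kt and Ka are their dissociation constants. Dividing by the occupancy without albumin gives (T + Kt)/[T + Kt(1 + A/Ka)]. She can use the concentrations she added, provided that the samples have equilibrated and both partners are in good excess over the displayed protein.

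Fourth, she lays that curve over her points. With affinities like hers, exclusion should remove most of the signal by the last tube. If the points follow it toward background, she reports that the domain binds one partner at a time. If they settle on a plateau well above background, she considers whether both can bind, with one weakening the other's hold.

Either way, the straightforward reading of her falling curve is right. Albumin is interfering with receptor binding, and she can analyze the data as they stand.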